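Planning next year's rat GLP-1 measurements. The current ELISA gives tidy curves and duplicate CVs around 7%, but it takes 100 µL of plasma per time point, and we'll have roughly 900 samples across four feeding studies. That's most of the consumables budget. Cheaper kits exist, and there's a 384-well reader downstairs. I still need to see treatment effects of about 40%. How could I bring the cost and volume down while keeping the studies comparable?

I'd switch to a low-volume sandwich kit using 10 to 25 µL, with one lot bought at a bulk price. Get quotes from Mercodia and Crystal Chem, matching your current analyte, total or active GLP-1. First compare about 40 samples on both kits, including fasting ones, where cheaper assays often struggle.

If precision holds, run single wells with 10% duplicated. That nearly halves the cost, and a 7% CV matters little against a 40% effect. Keep each rat's time course on one plate, balance treatments across plates, and include low and high plasma pools throughout all four studies.

Coating your own 384-well plates could save more, but is worthwhile only with a sensitive antibody pair, automated washing and several weeks for validation.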